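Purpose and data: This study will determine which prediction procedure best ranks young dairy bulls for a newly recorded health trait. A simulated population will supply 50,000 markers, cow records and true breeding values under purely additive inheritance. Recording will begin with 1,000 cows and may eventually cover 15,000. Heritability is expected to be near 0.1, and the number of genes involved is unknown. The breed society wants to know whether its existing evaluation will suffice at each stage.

QTL number will be the primary factor, because random forests lose accuracy as loci are added while GBLUP remains nearly constant. We will cross 50, 100 and 5,000 QTL with 1,000, 2,000 and 15,000 cows and heritabilities of 0.1 and 0.5, using nested locus and cow sets.

GBLUP will not be presumed best during early recording. Its uniform marker prior ignores sparsity, so we expect a tuned forest to lead modestly at 50 QTL, particularly with 1,000–2,000 cows and the lower heritability. We expect GBLUP to lead at 5,000 QTL. These expectations stem from one simulation design and require checking in this population.

Bayesian variable selection will also be fitted, as will a residual network for the largest reference. Following tuning on an independent replicate, models will share 20 replicates and predict later-generation bulls. The outcome will be the correlation with true breeding values, reported per scenario as paired differences from GBLUP with standard errors. Regressing true on predicted values will measure compression, with forest slopes expected above one.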